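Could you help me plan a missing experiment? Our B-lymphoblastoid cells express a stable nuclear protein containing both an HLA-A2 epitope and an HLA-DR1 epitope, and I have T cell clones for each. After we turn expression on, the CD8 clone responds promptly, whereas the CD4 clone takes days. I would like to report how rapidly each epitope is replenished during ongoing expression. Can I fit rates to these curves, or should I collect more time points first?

Extra points will not separate replenishment from protein build-up, which can delay your CD4 curve by days. Start with cells presenting at plateau and erase both epitopes together. A longer, cold acid exposure can remove class II recognition too, so do not use DR1 as a resistant control.

1. Rinse in PBS, then suspend gently in 0.131 M citric acid with 0.066 M Na2HPO4, pH 3.1, on ice for 20 minutes.
2. Add excess complete medium, wash repeatedly and resume culture with expression on. Keep untreated cells alongside.
3. Collect both straight away, several times that day and daily thereafter. Stop further presentation with 1% paraformaldehyde for 10 minutes, followed by 0.2 M glycine for 10 minutes and washing.
4. Measure each clone's interferon-gamma after 18 hours, under conditions that peptide titration shows are unsaturated.
5. Subtract the antigen-negative signal from both readings and divide treated by untreated.

Few class II epitopes have been tried, so check survival and stimulation after peptide pulsing. Adjust the exposure unless both curves begin near zero, then compare their recovery.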